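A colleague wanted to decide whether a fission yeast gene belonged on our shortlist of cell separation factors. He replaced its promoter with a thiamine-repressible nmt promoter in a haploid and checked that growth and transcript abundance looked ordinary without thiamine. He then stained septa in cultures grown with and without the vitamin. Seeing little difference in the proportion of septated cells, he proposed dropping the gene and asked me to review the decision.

Count septated cells in the wild-type parent before dropping anything. The engineered strain no longer has the gene's native regulation, so it could be separating badly in both media. Ordinary growth and transcript abundance do not show that separation is normal, and a defect already near its ceiling leaves thiamine little to add.

I recommend integrating a copy with its native promoter and terminator into the engineered strain. Score that add-back, the parent and the engineered strain together, in both media and across independent cultures.

Divide the untreated engineered value by the parent's value to get the baseline effect. Multiply this by the repressed-to-untreated ratio to get the total, after dividing out any effect of thiamine on the parent.

An abnormal baseline that the add-back corrects keeps the gene on the list, subject to confirmation in a separate transformant. Failed rescue calls for checking the constructs and genetic background. A baseline tightly bounded around 1 would support his comparison, although repression may still leave enough protein to do the job.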